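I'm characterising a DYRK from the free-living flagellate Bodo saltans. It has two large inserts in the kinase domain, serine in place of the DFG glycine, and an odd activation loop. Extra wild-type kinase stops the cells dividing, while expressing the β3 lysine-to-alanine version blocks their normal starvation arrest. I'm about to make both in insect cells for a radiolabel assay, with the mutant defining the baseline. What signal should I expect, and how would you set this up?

Build several mutants now and let their measured activities decide which defines the baseline. In a DYRK this divergent, the lysine mutant could give anything from background to half of wild type or more. Blocking arrest does not show that it is dead, because a half-active protein can be strongly dominant negative while far weaker mutants have no effect.

Add an activation-loop tyrosine-to-phenylalanine mutant, substitutions at the odd loop residues and a catalytic-aspartate mutant. Test serine to glycine too, since restoring consensus can reduce activity.

Use wild type to choose a generic substrate and a linear reaction time. Assay equal amounts of every protein beside a mock purification, with enough replicates to resolve twofold differences. Quantify one unsaturated exposure and plot 100 × (mutant − mock) / (wild type − mock) on a shared linear axis. Choose a well-behaved mutant near zero.

In cells, compare each phenotype with activity, transgene and total RNA, and protein if possible. Check viability, since toxicity can mimic arrest. Evidence for high residual activity is narrow, so confirm yours on a native substrate when you can.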